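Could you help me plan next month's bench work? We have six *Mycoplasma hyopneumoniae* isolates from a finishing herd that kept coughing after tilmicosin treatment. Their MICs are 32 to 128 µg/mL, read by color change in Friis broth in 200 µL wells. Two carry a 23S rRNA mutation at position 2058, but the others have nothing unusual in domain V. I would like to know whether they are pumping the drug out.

Repeat the MICs with and without the efflux inhibitor reserpine at 5 µg/mL final. The 20 µg/mL used in other mycoplasmas inhibits *M. hyopneumoniae* by itself. Slower growth means less acid, so wells stay red and mimic restored susceptibility. Even 10 µg/mL may be too much, whereas 5 can spare growth and still lower some macrolide MICs several hundredfold.

That dose rests on a single laboratory lineage, so check your isolates:

1. Grow about 10⁶ CFU/mL without antibiotic in 0, 5, 10 and 20 µg/mL reserpine, with equal DMSO.
2. Keep the highest dose that turns color together with the control, at around 48 hours. Go lower if 5 lags.
3. Confirm that daily colony counts match the control through 96 hours.

For the MICs, dilute 1 mg/mL DMSO stock 1:100 in broth and use 100 µL per 200 µL well. Give each isolate reserpine-only and solvent-only controls.

Divide the MIC without reserpine by the MIC with it. A repeatable ratio of four or more supports efflux, though no shift cannot exclude it. Expect your 2058 mutants to stay highly resistant.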